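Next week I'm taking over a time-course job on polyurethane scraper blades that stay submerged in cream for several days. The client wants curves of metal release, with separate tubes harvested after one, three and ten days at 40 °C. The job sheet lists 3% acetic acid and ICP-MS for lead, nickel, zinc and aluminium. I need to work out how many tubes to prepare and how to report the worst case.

More time points won't help if they all follow the milder liquid. Polyurethane can show almost no lead in acid and upwards of a hundred times as much in 50% ethanol by day ten. I can't simply swap liquids, though, because acid draws more lead or nickel from some formulations and usually more zinc and aluminium. I need two curves per metal.

Two liquids, three harvests and duplicate pieces make twelve polypropylene tubes. A blank for each liquid at each harvest brings that to eighteen. I'll immerse the pieces at 2 mL per cm², remembering the cut faces.

Every harvested liquid gets ruthenium and a tenfold dilution in 3.5% nitric acid with 200 μg/L gold. The ethanol set also needs 90 minutes of sonication at 70 °C, with lost volume replaced by 3.5% nitric acid. High blanks or split duplicates will mean finding the fault and starting again.

I mustn't stop early if day one shows nothing, since lead in ethanol can still fail later. I'll judge each metal on whichever day-ten value is higher.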